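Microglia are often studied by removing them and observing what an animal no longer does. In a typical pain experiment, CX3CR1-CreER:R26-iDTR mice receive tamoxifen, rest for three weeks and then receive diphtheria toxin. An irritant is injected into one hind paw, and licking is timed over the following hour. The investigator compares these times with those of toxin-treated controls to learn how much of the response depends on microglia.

The interpretation depends chiefly on the day of testing. The rest period spares blood monocytes and skin macrophages, but resident macrophages of the dorsal root ganglia (DRG) still die alongside microglia. Because they too can promote pain, testing one or two days after toxin risks overstating the microglial contribution.

Count the final toxin dose as day 0, and both inject the irritant and measure behaviour on day 3. DRG macrophage numbers have then recovered, while spinal microglia remain largely absent. This timing assumes four intraperitoneal tamoxifen doses of 150 mg/kg, a gap of at least three weeks and two toxin doses of 50 µg/kg, with 48 hours between doses in each course. The evidence is limited, so confirm the window with pilot cell counts before toxin and on days 2, 3 and 4.

Afterwards, stain the tested animals for Iba1 in dorsal horn and lumbar DRG, and F4/80 in paw skin. Only spinal density should fall well below control. A weakened second formalin phase with an intact first cannot establish selectivity, since macrophage depletion can produce it too.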